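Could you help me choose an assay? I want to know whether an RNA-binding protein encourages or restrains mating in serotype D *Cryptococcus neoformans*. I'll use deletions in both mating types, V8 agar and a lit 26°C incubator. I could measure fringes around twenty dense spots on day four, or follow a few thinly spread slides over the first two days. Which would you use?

What concerns me about the spots is the long wait before anyone looks. Biological responses decay and rebound, so a delayed reading can shrink an early change or even flip its sign. When human blood is transfused into immunodeficient mice, some cells have already left the circulation by five minutes. Counts can then rise, probably as trapped cells return, so an early loss looks like a gain.

Your day-four reading could be that belated first bleed. If the mutant responds early and quits early, you might conclude that the protein encourages mating when it actually restrains it.

Crosses missing a repressor can indeed filament by about eight hours and nevertheless develop a poorer fringe than wild type. The explanation isn't settled, and other groups' results vary, so keep a few spots alongside to see whether it happens with yours.

Let the slides decide. Match cell counts, and dilute enough to separate interior cells while still allowing wild type to filament. At 8–9, 18 and 44 hours, count filaments per microcolony in interior fields of similar density. If the deletion starts first and produces more there, treat the protein as a repressor.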